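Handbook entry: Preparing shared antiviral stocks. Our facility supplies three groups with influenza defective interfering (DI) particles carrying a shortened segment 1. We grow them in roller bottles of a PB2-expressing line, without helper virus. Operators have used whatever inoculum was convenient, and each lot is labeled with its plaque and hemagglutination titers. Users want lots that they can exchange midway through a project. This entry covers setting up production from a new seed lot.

Never declare lots interchangeable on titer alone. The producer line supplies PB2, which makes the DI segment dispensable. At very low multiplicity, particles without it probably multiply from singly infected cells, whereas co-infection would restore it. They register on both titer assays, so a lot can look normal and be more than tenfold weaker.

1. Inoculate pilot cultures at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Inoculum size can change what the particles contain.
2. Collect each culture when its own plaque titer peaks. A common harvest time lets the faster cultures lose activity.
3. Measure DI RNA in released particles by RT-qPCR, placing one primer over the deletion junction for specificity. Measure segments 5 and 8 as well, since growth still requires them.
4. Divide the DI copy number by the average of the two references. When they agree and the ratio declines, flag possible segment loss. Use replicates, because 40–50% variation is possible in qPCR and plaque assays.
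5. Examine all segments by RT-PCR to catch new deletions. Clean bands do not prove that all particles hold the DI segment.
6. Test each lot for interference in non-complementing cells, including a challenge multiplicity of 0.01. A multiplicity of 10 can mask weak lots. Count released plaques on non-complementing cells, as hemagglutination includes defective progeny, and divide the untreated titer by the treated titer.
7. Adopt the condition with the best suppression, backed by both RNA content and plaque titer. A heavy inoculum can give plentiful RNA with reduced potency.
8. Requalify whenever seed or scale changes, since the best condition may shift.

Support for this procedure is limited to one construct and cell line, with loss inferred from bulk RNA. Start from 0.01, but let your own pilots decide between it and 0.001. The reasoning does not cover helper-dependent stocks or segments still needed for growth. Tell animal users that MDCK tests with trypsin mostly overlook protection through interferon.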